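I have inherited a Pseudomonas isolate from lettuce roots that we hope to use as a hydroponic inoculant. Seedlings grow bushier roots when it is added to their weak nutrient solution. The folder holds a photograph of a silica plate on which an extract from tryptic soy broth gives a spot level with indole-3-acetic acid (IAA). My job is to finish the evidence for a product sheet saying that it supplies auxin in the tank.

The claim concerns the tank, but my only extract comes from rich broth. Trichoderma can make IAA in broth and none detectably in dilute plant medium, even with tryptophan. I don't know whether this bacterium behaves likewise, so I must check.

I need parallel cultures in broth and our nutrient solution, each with and without 10 mM tryptophan, plus sterile blanks. I'll record growth and any carbon source I have to add. I'll bring the supernatants to pH 3, extract with ethyl acetate away from light, and chromatograph the concentrates.

That photographed spot could be another metabolite travelling with IAA. After van Urk–Salkowski staining, mine must share the standard's position and colour and intensify with tryptophan. I'll also give each extract to Arabidopsis DR5::GUS auxin reporter seedlings for 24 hours, alongside solvent and IAA.

If only broth cultures qualify, I can't support the product claim. I couldn't rule IAA out either, since lettuce roots might induce it. Spiked solution will check my recovery, and mass spectrometry can look for traces.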